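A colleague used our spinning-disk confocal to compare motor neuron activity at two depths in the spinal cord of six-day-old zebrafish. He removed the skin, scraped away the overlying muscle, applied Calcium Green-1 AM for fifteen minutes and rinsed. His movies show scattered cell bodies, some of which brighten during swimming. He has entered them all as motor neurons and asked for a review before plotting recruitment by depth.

That plot could count interneurons stained through the exposed cord while missing motor neurons whose axons were cut. Optical sectioning cannot correct either error. He should repeat with anesthetized larvae, peeling only the skin from both flanks and leaving roughly 40 µM dye on undamaged muscle for a full hour, shielded from light, before rinsing. Motor axons seem to provide the entry route, so most local motor neurons should fill, with little sensory labeling. Support for this selectivity is limited, so he should verify it using Rhod-2 AM in a motor neuron GFP line.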